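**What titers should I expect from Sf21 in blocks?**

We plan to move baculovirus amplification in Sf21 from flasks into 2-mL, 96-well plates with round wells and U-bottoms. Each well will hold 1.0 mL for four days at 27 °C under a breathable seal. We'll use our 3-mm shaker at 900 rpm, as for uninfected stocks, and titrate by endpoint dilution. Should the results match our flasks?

**Best answer**

They may be lower and more scattered. You are borrowing a mixing speed from healthy cells for a process that enlarges them. A small particle sinks at a rate proportional to its diameter squared, so motion that barely holds it up can fail once it grows.

Here, infection does the enlarging, and a cell 25% wider falls about 1.6 times faster. Your producing cells could collect on the bottom, leaving weak stocks that you would blame on the viruses.

For Sf21 this is a suspicion. Infected Sf9, however, do settle in these plates on a 3-mm orbit below about 1,200 rpm, even at speeds that suit healthy Sf9, and amplification becomes unreliable.

Try 1,000, 1,200 and 1,400 rpm with visibly swollen Sf21 at 1.0 mL. Look for sediment the moment the shaker stops, and count the upper liquid before and after resuspension. A higher second count means settling. Amplify at a speed that leaves no deposit, preserves viability and keeps the seal dry, and confirm the titers against a flask.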